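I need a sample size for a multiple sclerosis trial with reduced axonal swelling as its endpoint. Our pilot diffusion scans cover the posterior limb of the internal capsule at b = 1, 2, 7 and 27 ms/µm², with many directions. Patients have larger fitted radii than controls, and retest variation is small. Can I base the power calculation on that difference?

Calculate the radius two ways before powering anything, since glial changes could reproducibly mimic swelling. From your two highest shells, take the normalized spherical mean (SM) and second-order harmonic norm (SV).

Insert y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Fit D∥ from the lower shells, and obtain κ = 7γ²G²δ/(48D₀) from your gradient settings, with D₀ ≈ 2.5 µm²/ms.

An axonal endpoint requires agreement, although agreement cannot prove specificity. Given a persistent gap, redefine it as effective MR radius. Switching to SV only eliminates somas: glial processes can elevate both estimates, generally SM more.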